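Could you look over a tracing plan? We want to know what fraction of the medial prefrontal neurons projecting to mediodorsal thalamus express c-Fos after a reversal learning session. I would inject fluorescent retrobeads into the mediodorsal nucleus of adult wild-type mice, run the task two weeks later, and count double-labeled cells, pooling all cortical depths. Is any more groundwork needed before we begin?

Your usual injection-site check is enough. Extra groundwork is needed when a layer-specific Cre line stands in for a prefrontal projection. Ntsr1-Cre, for instance, gives mainly thalamus-projecting layer 6 cells or accumbens-projecting layer 5a cells in different labs' hands, so its users must map layers and targets in their own animals. Your mice are wild type, and the beads label cells through their terminals in the thalamus. The projection itself selects them, and a labeled layer 5 cell belongs in your count as much as one in layer 6.

Inject a small volume and wait before withdrawing the pipette, to limit deposit along the track. Perfuse about 90 minutes after the session. Section through the thalamus, and exclude animals whose deposit misses the mediodorsal nucleus or spreads substantially into its neighbors. Stain prefrontal sections for c-Fos, count blind to condition, and divide double-labeled cells by all bead-labeled cells for each mouse. Compare that fraction with the one from controls that perform the task without a reversal.

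Go ahead with the cohort as designed.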